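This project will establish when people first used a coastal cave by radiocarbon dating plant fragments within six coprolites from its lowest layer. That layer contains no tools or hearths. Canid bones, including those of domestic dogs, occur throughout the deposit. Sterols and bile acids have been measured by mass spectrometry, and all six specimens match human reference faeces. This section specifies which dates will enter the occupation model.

The usual choice would be to admit all six on their lipid profiles. We will additionally require host DNA, because chemically human-looking coprolites can be rich in dog DNA and might date only an animal's visit. Such conflicts are too poorly documented to predict, so every specimen will be tested regardless of shape or contents.

Approximately 0.25 g of interior material will be extracted and shotgun sequenced to 2–4 million reads. Deduplicated reads of at least 24 bases will be assigned by lowest common ancestor using a broad database containing humans, dogs and livestock. We will present dog (D) and human (H) counts with D/(D+H). As no decision threshold is validated, blanks, cave sediment and securely attributed coprolites will guide interpretation. Fragment length and terminal C-to-T damage will be assessed for each host, and later contamination and consumed dog meat will be considered.

A date will enter the model only if authenticated DNA corroborates the lipids. Dog-dominated specimens will be reported as discordant and possibly canine. Those lacking usable DNA will remain unconfirmed.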